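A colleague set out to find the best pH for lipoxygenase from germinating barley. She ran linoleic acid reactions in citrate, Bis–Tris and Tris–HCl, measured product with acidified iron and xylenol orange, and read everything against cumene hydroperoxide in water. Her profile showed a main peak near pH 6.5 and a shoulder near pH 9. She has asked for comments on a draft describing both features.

Each absorbance in this profile reflects both how much hydroperoxide formed and how strongly it develops color in that particular buffer. The second contribution varies even when the reagent brings every well to nearly the same acidity. It tends to rise with pH within a buffer, by around twofold in Tris from pH 8 to 10. Standards in water cannot capture this, so the shoulder may be an artifact, however reproducible it is.

She should rerun the experiment with a blank and a dilution series for each point on the pH axis, made from the same buffer stock at reaction strength. Standards, samples and enzyme-free controls need identical development. After fitting each linear region, she should divide each sample-minus-control absorbance by the corresponding slope and redraw the profile. The shoulder belongs in the draft only if it survives.

Little is known about how closely fatty acid products follow cumene hydroperoxide across buffers. She should check a known linoleic hydroperoxide solution in each, and label her results as cumene equivalents unless she calibrates with that product.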